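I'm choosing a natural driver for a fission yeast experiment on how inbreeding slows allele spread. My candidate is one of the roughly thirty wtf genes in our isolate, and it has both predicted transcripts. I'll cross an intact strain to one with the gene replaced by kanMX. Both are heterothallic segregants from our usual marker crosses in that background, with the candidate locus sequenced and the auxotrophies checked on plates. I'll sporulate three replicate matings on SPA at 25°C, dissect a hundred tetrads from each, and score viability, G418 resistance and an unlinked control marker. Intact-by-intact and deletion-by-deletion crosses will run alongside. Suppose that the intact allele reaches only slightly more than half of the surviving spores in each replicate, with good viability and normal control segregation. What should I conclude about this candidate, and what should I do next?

That result would show that the gene drives weakly at most in this background, but it would say much less about whether it encodes a working killer. Strong drive would destroy most deletion spores, leaving many tetrads with two G418-sensitive survivors and pulling viability towards half. Three hundred tetrads would not miss that. A slight excess could instead reflect chance deaths or a small cost of kanMX, which your deletion-by-deletion cross will help you judge. Normal control segregation and good viability argue against a general meiotic fault, and sequencing rules out having the wrong allele at the locus.

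The larger risk is that your deletion spores are not defenceless. They lack one wtf gene but keep about thirty others, and a sufficiently similar antidote from any of these could neutralize your candidate's poison. If both parents carry that suppressor, every spore inherits it, and even a potent driver would give good viability and nearly even transmission. An unlinked suppressor in only one parent would rescue about half the deletion spores, giving roughly two-thirds transmission with obvious death, so that fits poorly.

Your parents could share a suppressor native to the isolate, or one picked up in the marker crosses, and neither the sequencing nor the plate checks would reveal it. Both homozygous crosses would also look healthy either way. I think suppression is quite plausible, although predicted transcripts do not guarantee an active poison, and repeating this cross cannot separate those explanations.

Keep the candidate for one more test. Integrate it, with both native promoters and a marker, at ade6 in a distantly related isolate whose sequence shows no close match to its antidote. Cross that strain to an otherwise isogenic partner, alongside an empty-vector cross. Strong transmission bias with death of noncarriers would point to suppression in your isolate, and you should run the inbreeding experiment in the permissive background. If transmission stays near half, choose another driver.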